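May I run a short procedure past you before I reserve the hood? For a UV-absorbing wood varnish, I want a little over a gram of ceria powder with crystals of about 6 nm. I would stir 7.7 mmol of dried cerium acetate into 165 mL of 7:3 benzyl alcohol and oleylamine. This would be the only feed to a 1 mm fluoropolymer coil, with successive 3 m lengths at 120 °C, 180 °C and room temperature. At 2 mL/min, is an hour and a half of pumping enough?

A quick division gives about 83 minutes, but it wrongly assumes that the coil stays open. On its own, this cerium acetate mixture clogs heated tubing. Adding a stream of water prevents that, although both hot zones are above water's boiling point.

Put an unheated T-fitting at the inlet and use a peristaltic pump to supply water at 1.5 mL/min beside your 2 mL/min of precursor. Tie the outlet into a vented receiver behind a shield in the hood, and let the water boil. Your volume is below the roughly 200 mL this is known to handle. After three washes with ethanol and cyclohexane and vacuum drying at room temperature, expect around 1.3 g of powder, about four fifths of it ceria.

*"What is the water really doing, and would a different explanation change your advice?"*

It separates the feed into droplets. Pressure from steam between them is a possible contributor, though separation alone could suffice. The line stays clear on either account, so add the water and book your ninety minutes.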